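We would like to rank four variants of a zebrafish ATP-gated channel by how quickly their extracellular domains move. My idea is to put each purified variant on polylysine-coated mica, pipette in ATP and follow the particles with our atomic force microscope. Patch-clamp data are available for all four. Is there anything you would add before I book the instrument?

Add a surface comparison. The rat channel P2X4 can take minutes instead of seconds on polylysine, and need high ATP doses, though pH and delivery may share the blame. If yours behave similarly, your ranking could reflect the mounting.

Run each variant's batch on coated and uncoated mica with identical buffer, dose, delivery and scanning, including ATP-free controls. Judge both against your patch-clamp data. Should both lag, check pH, delivery and protein activity, then try a bilayer. Should only the coated sample lag, reduce or replace the coating before ranking anything.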